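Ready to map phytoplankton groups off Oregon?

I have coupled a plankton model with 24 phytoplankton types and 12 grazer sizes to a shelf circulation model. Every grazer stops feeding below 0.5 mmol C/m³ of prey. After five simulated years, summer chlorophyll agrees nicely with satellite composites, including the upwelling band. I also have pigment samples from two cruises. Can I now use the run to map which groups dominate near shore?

Your map could wrongly put tiny cyanobacteria first and diatoms last, despite believable chlorophyll. A common feeding cutoff probably overprotects small cells, already the best nutrient competitors.

Rerun with each grazer's threshold set to T = 0.012·V^0.27 mmol C/m³, where V is its volume in µm³. Drive ingestion with max(F − T, 0), where F is total prey weighted by size preference. Small grazers then crop small cells while coastal diatoms can accumulate. This scaling lacks experimental confirmation, so compare both runs' groups against your pigments before mapping.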